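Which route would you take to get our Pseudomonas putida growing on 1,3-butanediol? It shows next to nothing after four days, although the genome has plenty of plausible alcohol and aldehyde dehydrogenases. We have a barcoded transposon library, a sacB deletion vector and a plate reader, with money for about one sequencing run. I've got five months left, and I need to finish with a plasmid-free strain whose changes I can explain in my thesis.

I'd use adaptive evolution, then rebuild the winning mutations with sacB. The enzymes are probably there but poorly expressed, and evolution can find activating mutations that transposons usually miss.

Start four wild-type and two library cultures in minimal medium with 30 mM butanediol. Add 2 mM glucose initially, withdraw it as growth appears, and transfer 1:50, freezing samples weekly. Meanwhile, test growth on 3-hydroxybutyrate, the likely intermediate. Growth there points to diol oxidation as the bottleneck.

By week eight, sequence about six independent clones and the parent in one run. Rebuild mutations in repeatedly hit genes and revert them in an evolved clone, which gives your thesis its causal evidence. If two repressors near plausible catabolic genes are hit, build the double deletion alongside both singles, since each may block a different step and neither deletion may suffice alone.

If nothing grows by week four, start inserting a strong chromosomal promoter ahead of your best dehydrogenase candidates, beginning with the ped genes.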